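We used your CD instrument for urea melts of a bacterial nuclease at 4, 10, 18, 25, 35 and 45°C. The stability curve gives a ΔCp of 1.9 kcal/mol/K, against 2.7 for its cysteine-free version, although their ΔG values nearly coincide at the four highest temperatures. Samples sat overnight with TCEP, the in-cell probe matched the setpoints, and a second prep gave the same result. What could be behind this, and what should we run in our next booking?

My best bet is that the cysteine-containing protein stops behaving as two-state at 4 and 10°C. Apparent ΔG can plateau in the cold instead of falling, flattening the curve and lowering ΔCp. This can depend on a single cysteine, even after a night in TCEP, though the mechanism is unclear. Before booking, refit both proteins using only 18 to 45°C to see whose cold points stray, and check for a drop in m-value. With a plateau, your 1.9 should rise toward 2.7, leaving the cold points above the curve.

Next is slow equilibration, since unfolding can take days in the cold, and incomplete unfolding inflates ΔG. Incomplete reduction is also possible, since a disulfide could stabilize the protein, and TCEP works more slowly in the cold and keeps poorly in neutral phosphate. Finally, the cysteine-free values could be too low, because a short native baseline or an intermediate distorts its cold fits.

For the booking, add melts at 14, 30 and 40°C, since four temperatures barely test a three-parameter fit. Also prepare unfolding and refolding series of both proteins at 4°C, with a 25°C control. Reduce the stocks first for an hour at room temperature with fresh, neutralized 1 mM TCEP, including concentrated urea for the refolding stocks. Read the same samples at 222 nm after about 16 hours, 72 hours and a week, or stagger their preparation to fit one session. Keep them cold during transfer, since brief warming can erase the lag.

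If the unfolding midpoint sits above the refolding one and they converge with time, it is kinetics. Repeat 4 and 10°C with the longer incubation. If that is impractically slow, get ΔG from folding and unfolding rates, provided the kinetics are two-state.

To check oxidation, desalt a cold sample thoroughly to remove TCEP and run Ellman's assay under denaturing conditions. If thiols are missing, repeat with fully reduced protein in degassed buffer with 0.1 mM EDTA.

If both checks pass and the plateau remains, drop the coldest points until ΔCp settles, and report them as excluded. Compare CD with fluorescence at 4°C, where disagreement would point to an intermediate needing a three-state fit. Add a thermal melt of each protein too, since a reversible one gives a Tm and ΔH to anchor ΔCp and test whether the difference is real.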